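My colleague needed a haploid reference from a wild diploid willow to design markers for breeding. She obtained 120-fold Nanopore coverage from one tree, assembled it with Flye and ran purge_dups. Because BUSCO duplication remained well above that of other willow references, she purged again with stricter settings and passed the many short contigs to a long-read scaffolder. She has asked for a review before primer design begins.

The weakness is that every operation after Flye worked on the same broken contigs. In an outcrossing tree, dissimilar haplotypes open alternative routes through the assembly graph, and contigs stop at the junctions. Stricter purging cannot restore continuity and may delete true paralogues. I recommend letting the assembler try again without the alternative alleles' reads.

1. Return to the original draft and note its length, contig N50, BUSCO completeness and duplication.
2. Identify its haplotigs, the surplus allelic contigs, with purge_dups.
3. Run LAST and then last-split against all contigs, haplotigs included, giving each read segment one placement.
4. Set aside reads that belong to haplotigs and carry forward the others, whether aligned or not. For split reads, going by the majority of aligned bases is a plausible though unvalidated rule.
5. Build an entirely new Flye assembly from the reads carried forward. This is where breaks can be repaired.
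6. Archive it and repeat the sequence on the new assembly until no haplotigs are detected. Derive cutoffs from a fresh coverage histogram each time, since correctly filtered regions will lie near 60-fold and must not be purged for that alone.
7. Pick the iteration with the best balance of long contigs and low duplication, even if it is an early one, and polish it.

Reject iterations that are noticeably less complete, scoring the draft and related willows with the same settings. Willows retain genuine ancient duplicates, so zero duplication is not the target. The full original read set should map at about 120-fold, except over hemizygous sex-linked sequence and highly diverged alleles.

The reference will switch between parental haplotypes, making it unsuitable if she later needs phase. Experience with this procedure is confined to small tunicate genomes, and it has not been benchmarked against scaffolding. She should verify the improvement using her once-purged contigs as the baseline.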